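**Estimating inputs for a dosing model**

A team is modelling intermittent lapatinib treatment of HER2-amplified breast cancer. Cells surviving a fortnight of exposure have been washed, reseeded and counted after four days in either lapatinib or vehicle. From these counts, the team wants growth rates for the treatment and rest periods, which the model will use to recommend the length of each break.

The usual approach takes vehicle growth as the rate with HER2 active, but removing a drug from the medium does not ensure that its target resumes working. Continued suppression would understate regrowth and exaggerate tolerance, and the model could recommend breaks that are too long. Growth-rate correction relies on the same vehicle wells and cannot repair this.

Establish the state of HER2 before fitting anything. Using the same washing procedure, collect lysates on days 0, 1, 3, 4, 7 and 15. Calculate r, the ratio of phosphorylated to total HER2, for washed, continuously treated and parental cells:

Recovery = (r_washed − r_treated)/(r_parental − r_treated).

At the earliest time this approaches one, repeat the growth assay alongside parental, continuously treated and freshly washed cells, taking starting counts for each. Avoid waiting longer, because tolerance itself reverses off drug. Assign an uninhibited growth rate only to intervals with verified HER2 activity, and enter any lag separately in the model.

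Evidence for such lags is narrow, and their effect on counts is unmeasured. If the blots show prompt recovery, the original rates may stand.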